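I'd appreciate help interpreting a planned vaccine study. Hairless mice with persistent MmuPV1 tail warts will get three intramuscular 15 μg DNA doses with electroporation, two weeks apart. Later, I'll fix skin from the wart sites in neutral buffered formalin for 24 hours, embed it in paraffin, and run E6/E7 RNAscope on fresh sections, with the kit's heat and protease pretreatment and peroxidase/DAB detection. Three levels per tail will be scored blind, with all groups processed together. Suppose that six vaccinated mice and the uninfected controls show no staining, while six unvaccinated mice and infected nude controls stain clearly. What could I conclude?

I'm picturing an E6/E7 transcript in a wart keratinocyte as the skin is removed. Formalin reaches it within minutes to hours, 24 hours of fixation holds it in place, and heat and protease later uncover it. Could it be lost along the way? That can happen in an occasional block, but here it would have to disappear from all six vaccinated tails while surviving in all six unvaccinated tails processed alongside them. I find that very unlikely, and a housekeeping probe on adjacent sections would confirm preservation.

Next I think about the viral DNA beside it, which heating may open enough to bind the probe. That could contribute to staining in the positive controls, and would matter if I were quantifying transcription. But it adds signal, so it cannot explain blank vaccinated sections.

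Finally, I imagine a basal cell that survived the immune response with a few nearly silent genomes. It could fall below detection or lie between the three levels. A persisting active wart is unlikely to be missed in all six mice when the original sites are sampled, but a small latent reservoir could be.

I would conclude that vaccination reduced viral E6/E7 expression at the sampled wart sites to undetectable levels, consistent with clearance of active infection, while infection persisted in unvaccinated mice. I would stop short of claiming that every viral genome was eradicated. That stronger claim would need support from sensitive viral DNA PCR and, ideally, a lack of recurrence after immunosuppression.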